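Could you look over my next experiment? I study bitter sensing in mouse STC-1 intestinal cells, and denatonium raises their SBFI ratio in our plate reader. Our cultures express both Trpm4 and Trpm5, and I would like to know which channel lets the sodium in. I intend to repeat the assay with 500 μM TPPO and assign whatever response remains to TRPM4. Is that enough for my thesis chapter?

What remains could include a response to TPPO itself. In human HGT-1 cells, that concentration raises SBFI readings about as far as 3 mM caffeine does, and combining them roughly doubles the rise, even though TRPM5 knockdown removes most of the caffeine signal. Evidence beyond that line and dose is lacking, so check yours. I would not substitute nicotine, which can lower resting sodium, or 9-phenanthrol, whose spectrum overlaps the dye's.

Make separate knockdowns of Trpm4 and Trpm5 your main experiment, with mock and non-targeting controls and qPCR confirmation. Give each group vehicle and denatonium, six wells apiece, on at least four independent occasions. Divide the denatonium ratio by the same group's vehicle ratio and subtract one. The fraction lost is then 1 − response(knockdown)/response(control).

For supporting pharmacology, seek a TPPO dose that leaves unstimulated cells unchanged. Run vehicle, denatonium, TPPO and both, comparing both minus TPPO with denatonium minus vehicle. If every dose moves the baseline, rely on the knockdowns, since subtraction may not uncover inhibition.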